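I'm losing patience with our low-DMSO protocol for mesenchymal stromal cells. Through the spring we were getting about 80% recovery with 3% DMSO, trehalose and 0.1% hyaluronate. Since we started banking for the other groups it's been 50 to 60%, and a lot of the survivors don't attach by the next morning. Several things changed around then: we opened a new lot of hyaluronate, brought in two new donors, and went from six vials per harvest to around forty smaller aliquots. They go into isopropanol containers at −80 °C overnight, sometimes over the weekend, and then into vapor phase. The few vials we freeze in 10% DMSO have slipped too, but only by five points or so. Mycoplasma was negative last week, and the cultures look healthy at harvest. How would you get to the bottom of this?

My best bet is the scale-up, particularly how long cells wait before freezing. Forty vials take longer to harvest and fill, and 3% DMSO leaves less margin for stress, which would explain why the 10% vials slipped less.

I'd consider these causes, in order:

- Longer holding in suspension can reduce both survival and attachment. Harvest in batches of about ten vials, add chilled freezing medium last, and match your spring timing. Remix as you fill, since settling can masquerade as poor recovery.
- Smaller aliquots tend to supercool further and warm faster during transfers, while crowded containers cool differently. Restore the old volume, space containers apart, replace the isopropanol every five uses, and transfer on dry ice the next morning.
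- The new hyaluronate may differ in molecular weight, which would matter most in your low-DMSO mix. Compare certificates and get the old lot or a matching one.
- The new donors may freeze less well and need more DMSO. If an original donor has also dropped, donors aren't the whole explanation.

First check your records for patterns by donor, fill order and weekends at −80 °C. Then split one harvest, ideally from a spring donor, into five arms of three vials. Run the exact spring protocol, three versions changing only the hold (your current longest), the volume or the hyaluronate lot, and today's full process, padded out with medium-only vials. Thaw a banked spring vial alongside to check thawing and plating. Score viable cells recovered per cell frozen and attachment at 24 hours, since immediate dye exclusion flatters damaged cells.

Whichever single change hurts is your lead. If only the full process fails, suspect freezer loading or combined stresses. If everything does well, repeat with the new donors, and if all five arms fail, remake the shared reagents.

Meanwhile, bank for the other groups in 10% DMSO, or validate 5% if they need less, and warn anyone holding recent vials about the attachment problem.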